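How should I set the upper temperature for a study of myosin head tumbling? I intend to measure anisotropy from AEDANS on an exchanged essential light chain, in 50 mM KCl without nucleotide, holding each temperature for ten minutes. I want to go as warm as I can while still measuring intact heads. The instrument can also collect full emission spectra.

Best answer: You're using one noncovalently held piece to stand for an entire particle, so you need to recognise when it has gone its own way. It's natural to watch for signs of a wetter probe, but a separated piece still surrounds its label with protein, and separation can shift the colour in either direction.

If you accepted every temperature short of a red shift, your limit could be too high, and you would count the tumbling of loose light chains as head motion. This chain can actually go from about 491 nm bound to 486 nm free. Its blue step, near 45–46°C without nucleotide at 1°C/min, probably marks release as the regulatory domain unfolds.

Establish the direction for your own site by recording free labelled chain and intact heads at 20°C, with excitation at 365 nm. Warm each while following I450/I535, expecting the free chain's ratio to remain level. Treat movement of the heads towards the free chain's value as probable release, and set your limit below both its onset and about 35°C, where part of a nucleotide-free head can start to unfold without changing the dye's signal. Because denaturation is irreversible and accumulates with time, hold a fresh sample at that limit for the full ten minutes, and go lower if the ratio drifts.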